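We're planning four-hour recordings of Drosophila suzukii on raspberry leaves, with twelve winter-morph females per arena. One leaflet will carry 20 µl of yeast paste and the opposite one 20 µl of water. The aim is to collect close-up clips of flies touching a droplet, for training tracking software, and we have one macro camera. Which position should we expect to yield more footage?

Your two spots differ in staying power as well as in content. In such comparisons, a response to the material's mere presence can be misread as a response to what it contains. These flies spend much longer even at plain agar than at water, so anyone claiming attraction to yeast itself would need to compare paste with agar, and agar with water.

That mistake only arises when you try to explain the visits. Some of your flies may well be investigating a damp lump, but they will still be touching a droplet, and their clips are just as usable.

Expect considerably more contact at the paste, especially as the water may be gone in 60–90 minutes. Keep the arenas as planned, and focus the camera on the paste.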